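A C57BL/6J mouse watches its neighbours hear a tone and receive a shock. Later it learns that fear readily itself. But house it alone from the day before it watches, and it freezes less in training. We don't know why. Notice that the chamber is unchanged, and the difference walks in with the animal.

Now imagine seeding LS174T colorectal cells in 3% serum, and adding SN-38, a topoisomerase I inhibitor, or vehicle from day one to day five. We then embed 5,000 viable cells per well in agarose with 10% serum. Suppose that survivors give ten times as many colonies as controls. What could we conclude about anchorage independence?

Again we have a spell of deprivation before the test, and its effects can outlive it. The flask is our home cage, and colony formation is our learning score. We might announce that the drug makes cells aggressive, when much of that ratio reflects a sunken denominator.

Five days at 3% nearly wipes out this line's normal colony formation, by an unknown mechanism, and full serum in the agar doesn't bring it back. So we could claim only more growth under that condition. Keep the matched control, add untreated cells grown in 10%, and preferably treat at 10% too. Compare differences in colonies per viable cell, and claim a broader gain only if it appears at both levels.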